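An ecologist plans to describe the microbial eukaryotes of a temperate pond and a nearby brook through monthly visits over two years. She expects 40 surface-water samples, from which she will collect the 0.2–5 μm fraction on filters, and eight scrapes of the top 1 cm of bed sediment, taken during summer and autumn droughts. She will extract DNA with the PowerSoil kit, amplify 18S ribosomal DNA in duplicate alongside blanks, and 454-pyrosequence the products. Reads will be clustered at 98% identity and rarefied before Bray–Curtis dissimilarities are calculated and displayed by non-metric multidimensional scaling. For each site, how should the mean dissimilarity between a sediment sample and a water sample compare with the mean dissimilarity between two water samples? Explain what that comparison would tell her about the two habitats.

My first concern is the calendar: sediment comes only from summer and autumn, so could seasonal turnover pass for a habitat difference? It would have to separate those dates from the others about as strongly as mud differs from plankton. But the water samples span two years, so their mutual dissimilarities already include seasonal turnover. That raises the baseline and tends to shrink the contrast. Drying sediment should also hold fungi, amoebae, cercozoans and resting stages that are scarce in water in any season. I doubt season explains the gap, and she can check using the nearest water dates.

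I also notice that the water is size-fractionated while the sediment is extracted whole. Larger organisms and relic DNA could widen the gap appreciably, which limits its interpretation without changing its direction.

At each site, I expect mean sediment–water dissimilarity to exceed mean water–water dissimilarity, although the latter may itself be high. Sediment samples should group apart in the ordination. That would show that the drought-exposed bed holds an assemblage distinct from the small plankton, beyond the plankton's usual variation. It would not show which organisms are active, or exclude a shared minority that reseeds the water.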